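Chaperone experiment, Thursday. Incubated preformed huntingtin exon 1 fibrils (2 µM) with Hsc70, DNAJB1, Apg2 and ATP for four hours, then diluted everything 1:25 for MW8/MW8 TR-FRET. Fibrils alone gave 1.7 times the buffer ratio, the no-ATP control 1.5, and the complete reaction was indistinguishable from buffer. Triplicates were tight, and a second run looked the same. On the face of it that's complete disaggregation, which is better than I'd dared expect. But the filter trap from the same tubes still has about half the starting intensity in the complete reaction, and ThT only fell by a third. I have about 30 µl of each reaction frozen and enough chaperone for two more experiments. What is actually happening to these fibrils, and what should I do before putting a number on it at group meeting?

My best bet is partial disaggregation, with the remaining fibrils diluted below what the TR-FRET can see. MW8/MW8 typically needs tens of nanomolar monomer equivalent to rise above buffer. Your 1:25 dilution leaves at most 80 nM, giving only 1.7 times buffer, so losing half could put you at the detection limit.

Bound chaperones may also hide fibrils from MW8. DNAJB1 binds the proline-rich region near the MW8 epitope, and ATP drives Hsc70 loading, so masking would be strongest in the complete reaction. Even without ATP, you lost nearly 30% of the signal above buffer. Fragmentation could also contribute, since small pieces can pass through the filter while still binding ThT.

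I'd work in this order, saving the chaperones until last:

1. Titrate fibrils alone in twofold steps from 1 µM to about 20 nM, since the limit varies with reagents and reader. If 40 nM looks like buffer, sensitivity alone can explain the result. Reread the frozen reactions at 1:5 final (400 nM starting fibrils), provided that is in the proportional range. Duplicate 20 µl wells take 8 µl of each.

2. Spike untreated fibrils into the diluted complete reaction and into buffer. Poor recovery indicates interference, and the raw donor counts will reveal any quenching. Good recovery doesn't exclude masking of the original fibrils.

3. Spin 10 µl of each reaction at about 100,000 g for 30 minutes, and blot total, supernatant and pellet with an antibody such as 4C9. Dissolve the aggregates in formic acid and dry it off first so they enter the gel. This is your best measurement, because denaturation removes masking. Substantial huntingtin in the pellet rules out complete disaggregation, although the supernatant may include small fragments.

4. Use one chaperone experiment for a time course at 0, 0.5, 1, 2 and 4 hours, running all the readouts on unfrozen samples and the TR-FRET at the higher concentration. TR-FRET still collapsing well before the others would support masking. Keep the other for a repeat.

For group meeting, show all three readouts and say that SDS-resistant aggregate fell by about half and ThT by a third, consistent with partial disaggregation. Include the no-ATP values for both before calling it ATP-dependent, and report the 1:25 TR-FRET as below detection, which at that dilution could still leave half the fibrils.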